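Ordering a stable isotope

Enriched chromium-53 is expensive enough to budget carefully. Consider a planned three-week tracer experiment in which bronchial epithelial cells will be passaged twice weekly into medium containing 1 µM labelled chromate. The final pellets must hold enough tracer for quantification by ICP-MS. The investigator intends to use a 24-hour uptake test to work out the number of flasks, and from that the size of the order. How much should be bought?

Cells exposed for weeks can contain less chromium than cells exposed for a day. A549 cells on this regimen level off at about one third of their 24-hour concentration, possibly through crowding and dilution by division. Their counts also fall to about half those of untreated cultures. A budget assuming day-one content and untreated yields could therefore overestimate the tracer per flask about sixfold.

Bronchial cells need not share these factors, so obtain their values with ordinary chromate. Run the intended schedule for two weeks, sampling weekly, and include a 24-hour exposure and untreated controls. Record chromium amount, cell number and mean cell volume. The amount divided by the product of the other two gives the intracellular concentration, and shows whether it is levelling off.

Next, divide the tracer needed per sample by the chromium recovered per chronic flask, and round up to whole flasks. Total the medium for all samples and feeds. Each litre requires 1 µmol of labelled chromate. Order that total, based on the chronic yield, with an allowance for handling losses.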